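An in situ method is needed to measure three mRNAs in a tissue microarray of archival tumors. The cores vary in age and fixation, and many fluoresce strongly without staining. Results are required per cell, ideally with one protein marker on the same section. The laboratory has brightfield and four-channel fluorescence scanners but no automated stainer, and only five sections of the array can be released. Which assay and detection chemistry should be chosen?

I would use manual RNAscope Multiplex Fluorescent v2 with tyramide (Opal or TSA Vivid) detection, followed by chromogenic immunohistochemistry on the same section. The probes tolerate fragmented RNA, and tyramide usually lifts the dots above autofluorescence. Three mRNAs plus DAPI fill your four channels, so scan those first, remove the coverslip, stain the protein and register the brightfield scan by its nuclei.

Optimize on spare tissue of similar age, starting with 15 minutes of target retrieval, 30 minutes of Protease Plus at 40 °C and dyes at 1:1500. If your filters suit Opal 520, 570 and 690, put the most abundant transcript in 520, where background is worst. Confirm that the protein epitope survives the protease.

If background hides the dots, photobleach after AMP3 and before the first HRP reagent, when the amplifiers are assembled but no dye is present. Use fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox, then rinse thoroughly. Check for signal loss on spare tissue first.

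Have the five sections freshly cut at 5 microns and use them in this order:

1. Run the POLR2A, PPIB and UBC positive controls to grade each core, looking for at least four PPIB dots per cell.
2. Run dapB alongside to set background thresholds for each core and channel.
3. If the controls are readable, run the three targets and then the protein.
4. Hold the last two sections for a repeat or a change of chemistry.

If autofluorescence still hides the control dots in many cores, use those reserves for the chromogenic RNAscope 2.5 HD Duplex assay on one and 2.5 HD Red plus immunohistochemistry on the other. This avoids autofluorescence entirely, and is the better first choice if you do not need all three transcripts in the same cell. HCR is cheaper, but better suited to abundant targets in well-preserved tissue.

For moderate background, test a quencher such as TrueBlack after detection. Avoid alkaline peroxide bleaching before hybridization because it impairs staining, probably by damaging RNA. Report cores that fail the positive control as unevaluable, since scoring them as negative can make block age look like biology.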